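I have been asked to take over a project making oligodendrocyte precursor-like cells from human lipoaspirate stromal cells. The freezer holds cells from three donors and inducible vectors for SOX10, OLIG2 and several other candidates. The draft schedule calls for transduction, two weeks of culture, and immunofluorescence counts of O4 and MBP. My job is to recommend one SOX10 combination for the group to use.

I first need to know what these stains would show without conversion. In rat adipose stromal cells, Sox10 alone brings on O4 and proliferation in cells that remain incompletely converted. MBP is there beforehand, as are MOG, CNPase and O1. Myelin-associated glycoprotein (MAG) is the useful one, being absent initially and appearing surprisingly early. Even so, converts take three to four weeks to emerge. Our draft could reward a poor combination and miss a good one.

That knowledge comes from one laboratory and another species, so I must establish markers and timing afresh.

First, I will stain untreated, vector-only and SOX10-only cells from each donor for all those markers, keeping the controls in screening medium throughout. Anything widely expressed in them is disqualified, including MAG.

Next, I will keep the factors on in serum-free medium with EGF, bFGF and PDGF-AA. I will fix plates at about four and six weeks with 4% paraformaldehyde for ten minutes, reserving later plates in case human cells are slower. MAG and nuclei get stained together, with permeabilization if needed. O4 goes on unpermeabilized sister wells as support only.

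If MAG passes, I will threshold it against vector-only cells and scan complete wells to catch scattered colonies. A cell will count only if it is MAG-positive, small-bodied and branched. My score is 100 × those cells / intact nuclei, compared with SOX10 alone within each donor. I will list colonies and the SOX10-positive fraction beside it, since a fast-growing population can inflate the score.

Before recommending anything, I want endogenous OLIG2 detected with untranslated-region primers, the human counterparts of connexins 29 and 47, and ensheathment of multiple axons in coculture. I will check myelin protein zero and periaxin because MAG could also mean Schwann cells. Finally, I will withdraw induction for two weeks to see whether the phenotype holds.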